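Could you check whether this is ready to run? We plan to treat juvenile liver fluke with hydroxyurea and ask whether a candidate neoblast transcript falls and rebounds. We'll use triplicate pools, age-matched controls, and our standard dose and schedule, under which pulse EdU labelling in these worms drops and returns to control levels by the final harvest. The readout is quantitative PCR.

Any rebound test depends on cells surviving their treatment in working order. If exposure disables them, their products stay low and a true marker gets rejected. That is the danger with seven days of 25 mM hydroxyurea in fluke: three days after washout, growth has resumed but EdU-positive nuclei remain scarce, so neoblast transcripts should remain low.

For that to mislead you, proliferation would have to stay suppressed at harvest. Yours returns under the exact schedule you will use, so requiring a rebound is fair. Run it as planned, divide each value by its age-matched control, and advance the candidate if it falls and recovers.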